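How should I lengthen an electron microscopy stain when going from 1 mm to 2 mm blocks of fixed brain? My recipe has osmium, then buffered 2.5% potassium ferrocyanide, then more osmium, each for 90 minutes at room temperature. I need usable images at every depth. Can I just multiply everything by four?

Use that factor for the first osmium bath, where time grows roughly with depth squared. That gives about six hours.

Ferrocyanide needs its own timing. It takes osmium out of the tissue, working inward from the surface, and very long exposure can make a block fall apart. Yet 90 minutes can leave gradients at 2 mm, while 17–22 hours at room temperature followed by more osmium can give even, high contrast. Multiplication alone won't tell you which time works.

The easiest route is to adopt an entire protocol validated for 2 mm brain, including its osmium times and rinses.

If none fits, give same-sized spares 1.5, 6, 12, 18 and 24 hours of ferrocyanide, changing nothing else. Finish processing and compare edges with cores by electron microscopy. Weak cores call for confirming osmium penetration and trying longer. Pale or damaged edges call for checking the later osmium step and trying shorter. Keep a time that suits both, or switch protocols if none does. Without spares, cut down to a validated size and follow that protocol exactly.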